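A hasty reader takes a bacterial gene that resists deletion to be essential. Yet deleting it may also lower expression of essential genes downstream, possibly by removing their promoter. Where functions share parts, the intended target gets blamed for everything an alteration breaks.

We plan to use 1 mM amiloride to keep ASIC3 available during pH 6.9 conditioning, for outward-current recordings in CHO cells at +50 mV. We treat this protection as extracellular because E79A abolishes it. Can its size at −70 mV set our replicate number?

Here too, an explanation rests on one alteration that could break two things.

| Part | Bacterium | Channel |
|---|---|---|
| Alteration | Deletion | E79A |
| Intended loss | One gene | Drug binding |
| Possible extra loss | Neighbours' expression | Normal desensitization |

E79A changes drug-free gating, so it cannot establish a site insensitive to voltage. In fact, amiloride's shift of steady-state desensitization shrinks about fivefold at +50 mV, where pore block weakens, although its other gating effects persist. You would budget too few cells and get little protection.

Check each effect you need at the working voltage. Measure midpoints with and without drug at both voltages, sampling every 0.05–0.1 pH units near the control midpoint. Calculate replicates from that scatter and a shift of about 0.1 units.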